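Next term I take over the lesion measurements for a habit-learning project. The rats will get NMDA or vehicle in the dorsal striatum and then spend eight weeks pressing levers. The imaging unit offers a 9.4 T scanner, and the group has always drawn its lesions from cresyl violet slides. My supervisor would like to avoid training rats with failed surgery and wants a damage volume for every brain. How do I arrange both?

My guide is the midline thalamus at 7 T. There, one-hour T2 brightness sorts successes from failures but runs to about five times the final volume, unpredictably in any one rat. Low-power cresyl violet gives about half the volume of the neuronal marker NeuN. I should anticipate both mismatches in striatum, but with another target and magnet, and results that already differ among labs, I need my own check.

I'll scan the first NMDA and vehicle rats at one and 24 hours, then trace adjacent sections blind with both stains, multiplying summed areas by spacing.

If brightness at one hour predicts a lesion, I'll set a cutoff and confirm it in new rats. If it only works at 24 hours, I'll scan the next day. If neither works, histology decides. Matching stain volumes at eight weeks would let us keep cresyl violet, while a mismatch sends me to high magnification to confirm which tissue has lost neurons.

Until then, every rat stays in training and every reported volume comes from NeuN.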